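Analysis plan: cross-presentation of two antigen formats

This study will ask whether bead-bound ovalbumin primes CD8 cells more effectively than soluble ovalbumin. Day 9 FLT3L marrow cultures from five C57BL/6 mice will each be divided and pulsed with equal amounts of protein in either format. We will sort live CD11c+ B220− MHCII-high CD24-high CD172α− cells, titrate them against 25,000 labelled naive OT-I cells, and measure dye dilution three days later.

The sorted cells will be analysed as one population. FLT3L cultures pose a mixture problem when the CD172α+ cDC2 gate is collected, since roughly half of it can be CD115+ CX3CR1+ DC-lineage precursors that capture more antigen than cDC2s while priming naive T cells weakly. This study collects CD24-high CD172α− cells. Those are cDC1s, whose gate is already CD115− CX3CR1−, so the standard panel is sufficient.

The primary outcome will be the percentage of live OT-I cells that have diluted the dye. Cocultures with unpulsed cDC1s will define the undivided peak. Technical replicates will be averaged, and the donor mouse will be the unit of analysis.

For each mouse and antigen format, we will plot the outcome against the logarithm of cDC1 number and calculate the area under the curve. We will then estimate the mean paired difference, bead-bound minus soluble, with a 95% confidence interval. If that interval lies above zero, we will conclude that these cDC1s prime OT-I cells more effectively with bead-bound ovalbumin.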